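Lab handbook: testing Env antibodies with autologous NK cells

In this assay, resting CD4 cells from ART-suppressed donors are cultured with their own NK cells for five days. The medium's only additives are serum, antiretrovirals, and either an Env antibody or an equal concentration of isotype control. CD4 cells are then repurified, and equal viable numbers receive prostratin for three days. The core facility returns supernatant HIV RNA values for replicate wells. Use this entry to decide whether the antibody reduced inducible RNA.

1. Compare antibody directly with isotype within each donor, calculating 100 × (1 − antibody/isotype) from median RNA. The isotype accounts for NK activity and culture losses unrelated to Env binding.
2. Keep the two-arm layout. Vehicle and agonist-only arms are needed when cells are pretreated with a PKC agonist, which can weaken their later response and conceal an antibody's contribution. Here, prostratin appears only in the final induction, so no such pretreatment effect exists.
3. Confirm that isotype wells lie well above the quantification limit, because a decrease cannot be measured from the assay floor.
4. Apply a rank test to each donor's replicates, since RNA values are often skewed. Use paired donor medians for the cohort test, because wells from one person are not independent donors.
5. Show every donor and the pooled estimate so that readers can see the variation. Read a well-measured null as no detectable reduction under these conditions.
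6. Describe positive results as lower inducible RNA, because this assay does not count dead infected cells.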